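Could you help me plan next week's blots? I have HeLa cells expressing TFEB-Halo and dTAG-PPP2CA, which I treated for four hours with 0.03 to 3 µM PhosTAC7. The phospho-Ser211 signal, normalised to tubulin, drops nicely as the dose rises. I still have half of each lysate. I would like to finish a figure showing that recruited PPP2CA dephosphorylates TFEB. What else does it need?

First, blot the remaining lysate for total TFEB. Chloroalkane bridges such as PhosTAC7 can deplete TFEB-Halo without detectably dephosphorylating it, which would also lower your tubulin-normalised signal.

1. Calculate abundance as the whole TFEB smear divided by tubulin, and phosphorylation as phospho-Ser211 divided by total TFEB. Include lambda-treated lysate, in which TFEB should run roughly 20 apparent kDa lower.

2. Repeat the doses in cells carrying active PPP2CA, inactive H118Q or dTAG alone. Adjust transduction to match expression, since the mutant can express poorly. Claim dephosphorylation only if a shift or lower phospho-to-total ratio needs both compound and active enzyme. Fading in every line means the compound is depleting TFEB.

3. If you find only fading, keep PPP2CA and change the tags. Replace Halo with bromoTAG and try the non-covalent bridge BDPIC at 100 nM for two hours, with the same controls. This pairing supports rapid TFEB dephosphorylation.

4. Complete the figure with co-immunoprecipitation and competition by a 10- to 100-fold excess of a non-degrading ligand for either tag.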